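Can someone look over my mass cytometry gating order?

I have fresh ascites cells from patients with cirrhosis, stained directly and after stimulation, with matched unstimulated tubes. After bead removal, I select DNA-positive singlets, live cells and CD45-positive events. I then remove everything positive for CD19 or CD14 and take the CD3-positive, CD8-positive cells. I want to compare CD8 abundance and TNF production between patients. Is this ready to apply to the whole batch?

Best answer: Delete the CD14 exclusion and inspect that marker only after defining CD8 T cells. In ascites, perhaps a quarter of them can display CD14, probably picked up from myeloid cells. They tend to make more TNF, so your hierarchy lowers both readouts by a different amount in each patient. Metal tags detect this protein just as fluorochromes do.

Regate your files as live, single, CD45-positive, CD19-negative, CD3-positive and CD8-positive. Set the CD14 boundary using a metal-minus-one control, then report the total and both subsets.

Within each tube, let f be the CD14-positive fraction, and let p and q be the TNF-positive proportions with and without CD14. The full response is fp + (1 − f)q, whereas your gate returns only q. Show unstimulated values too, since subtraction hides constitutive production.

You have no scatter, so check that DNA signal, event length, CD45 and CD3 match those of other CD8 cells to guard against monocyte doublets. Reported frequencies are inconsistent between labs, so establish yours from the directly stained tubes.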